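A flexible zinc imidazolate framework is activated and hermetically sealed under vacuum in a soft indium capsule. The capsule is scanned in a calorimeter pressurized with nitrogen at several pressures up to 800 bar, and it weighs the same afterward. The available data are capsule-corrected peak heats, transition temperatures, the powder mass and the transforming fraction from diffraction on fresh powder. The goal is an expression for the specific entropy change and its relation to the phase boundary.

Only transforming crystals contribute heat. For powder mass m and active fraction f, a narrow peak at temperature T therefore has Q = fmTΔS(active). Rearranging gives ΔS(active) = Q/(fmT). Equality of the phases' Gibbs energies along the boundary then gives dT/dp = Δv/ΔS(active), where Δv is the specific volume change.

Fresh values of f and T can become invalid when pressure gas enters the pores and lastingly alters the framework. Here the sealed capsule transmits pressure while excluding nitrogen. Use the fresh fraction in the formula, and fit the transition temperatures against pressure as usual.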